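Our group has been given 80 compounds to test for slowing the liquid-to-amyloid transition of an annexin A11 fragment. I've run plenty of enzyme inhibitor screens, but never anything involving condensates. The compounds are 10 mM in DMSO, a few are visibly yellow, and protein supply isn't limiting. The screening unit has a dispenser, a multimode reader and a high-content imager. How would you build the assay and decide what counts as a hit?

I'd run kinetic ThT on the plate reader with imaging to check the droplets, and define a hit as a compound that delays conversion while leaving droplets intact.

1. Find conditions giving conversion in 12 to 24 hours, at two to three times the droplet threshold concentration, and confirm fibrils by electron microscopy. Spin the protein first, and add 1% sonicated seeds if lag times scatter, accepting that this can hide nucleation inhibitors.
2. Use sealed, low-binding, clear-bottom 384-well plates with 30 µL per well and 10 µM ThT. Fill edge wells with buffer.
3. Test everything at 3, 10 and 30 µM in triplicate on two days, at matched 0.3% DMSO. Include 16 vehicle wells per plate and protein-free compound blanks, and trigger droplets last.
4. Read every 10 minutes at 440/485 nm for 48 hours, at constant temperature without shaking. Image a duplicate plate early, midway and late. Some condensates stay round and equally ThT-bright while fibrils form, so don't score conversion from images unless you've checked that they track the reader's curves.
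5. Call hits when the whole-well ThT half-time increases reproducibly by at least 1.5-fold and three vehicle standard deviations, with early droplet area within about 20% of controls.
6. Add each compound to preformed fibrils with ThT. An immediate drop reveals optical interference or dye displacement, especially likely with the yellow ones.

Confirm hits with full dose responses and a dye-free readout, such as pelleting what survives droplet-dissolving conditions, plus electron microscopy. If interference is widespread, make pelleting your primary screen.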